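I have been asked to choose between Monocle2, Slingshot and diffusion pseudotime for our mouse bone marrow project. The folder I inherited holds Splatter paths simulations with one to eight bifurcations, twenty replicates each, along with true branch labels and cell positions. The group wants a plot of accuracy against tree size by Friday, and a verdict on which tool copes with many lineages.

First I need to know whether these counts still form the labelled trees. Splatter never forces branches apart, so bigger trees can bring unrelated segments together, which hurts some tools much more than others. My plot could blame branching for that.

I'll calculate the fraction of nearest-neighbour edges linking branches with no common branchpoint, in normalized expression and in each embedding. That measure is unvalidated, so I'll also inspect plots coloured by true branch. I'll rank tools only where such links are rare, then rerun on PROSSTT trees, checked likewise. My pick must lead in both.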